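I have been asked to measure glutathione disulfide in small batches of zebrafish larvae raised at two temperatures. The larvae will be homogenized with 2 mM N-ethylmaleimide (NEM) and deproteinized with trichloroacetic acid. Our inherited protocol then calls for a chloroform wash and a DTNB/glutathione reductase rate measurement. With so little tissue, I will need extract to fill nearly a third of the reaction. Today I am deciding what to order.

A cycling rate reflects how well the reductase is working as well as how much disulfide is present. NEM inhibits the enzyme and has to go, but the solvent that removes it can inhibit too, probably by dissolving in the aqueous layer. With this much extract, I should expect chloroform to cost more than half my rate. Dichloromethane would cost about half, and ethyl acetate most of it. Treating standards alike would make the numbers fair but leave the signal weak.

I will order 1-octanol, which barely dissolves in water and keeps about 95% of the rate. Each supernatant gets three two-minute shakes with five volumes of fresh octanol. After each, I will spin for 30 seconds at 10,000 × g and discard the top layer. Then I can neutralize and assay without evaporating anything, taking standards through the same steps.

These expectations come from blood work with yeast reductase, so I will verify precision and spike recovery in larvae and compare a processed standard with one in plain buffer.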